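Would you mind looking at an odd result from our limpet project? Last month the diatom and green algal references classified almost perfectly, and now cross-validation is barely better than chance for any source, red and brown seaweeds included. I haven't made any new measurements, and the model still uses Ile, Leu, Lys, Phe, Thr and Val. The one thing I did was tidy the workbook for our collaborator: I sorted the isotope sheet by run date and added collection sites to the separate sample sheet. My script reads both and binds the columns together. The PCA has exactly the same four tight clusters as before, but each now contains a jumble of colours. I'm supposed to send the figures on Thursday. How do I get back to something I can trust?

Almost certainly, sorting the isotope sheet put its rows out of step with the sample sheet. Binding columns matches by position, so each set of measurements now gets another sample's label. The PCA clusters survive because they depend only on the isotope values, while the colours and classifier depend on the labels.

Save a copy of the workbook, then compare the sample IDs in the two sheets row by row. If they disagree, replace the column binding with a join on ID. In R, use dplyr::left_join(isotopes, samples, by = "sample_id", relationship = "one-to-one"), or "many-to-one" if replicate injections have their own rows. Run anti_join in both directions to catch unmatched IDs, often caused by stray spaces or capitals, and check that the row count is unchanged and no source labels are missing.

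If the isotope sheet has no IDs, recover last month's workbook from version history or an email attachment, add IDs while the original order is intact, and join the collection sites on afterwards. Failing that, rebuild from the instrument exports and run log. Don't relabel samples by their cluster, since that would make the validation circular.

If the IDs already line up, or the join doesn't help, the sort may have moved the values without the ID column, or labels may have shifted when you added sites. Compare a few samples from each group with the original reports and field notes, and restore whichever sheet is wrong. The intact clusters suggest that each sample's six values stayed together.

Finally, rerun everything in a fresh session. You should recover last month's confusion matrix, give or take small differences if the folds are random. Regenerate the limpet assignments and all figures too, since their IDs and sites may also have been mismatched, and replace any copy your collaborator already has. Nothing here suggests you need new measurements, so Thursday should be fine.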